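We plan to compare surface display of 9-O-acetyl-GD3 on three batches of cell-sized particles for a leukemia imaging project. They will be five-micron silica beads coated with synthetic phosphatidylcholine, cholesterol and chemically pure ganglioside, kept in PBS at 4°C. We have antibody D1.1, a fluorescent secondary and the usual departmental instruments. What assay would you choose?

With an antibody that recognizes only part of a molecule, I first ask what else could present that part. A small motif can sit on other carriers and stay readable after processing that was expected to destroy it. In pre-B leukemia lysates, for instance, D1.1 still binds numerous proteins after electrophoresis and transfer, including a band near 100 kDa attributed to sialylated nucleolin and another near 75 kDa. Staining those cells may therefore overstate the ganglioside.

That requires proteins to be present, and your particles contain none. Ordinary flow cytometry will do the job. Titrate D1.1, stain equal numbers of beads from all three batches together, and gate on single beads. Subtract the usual background and compare median fluorescence as a measure of accessible ganglioside.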